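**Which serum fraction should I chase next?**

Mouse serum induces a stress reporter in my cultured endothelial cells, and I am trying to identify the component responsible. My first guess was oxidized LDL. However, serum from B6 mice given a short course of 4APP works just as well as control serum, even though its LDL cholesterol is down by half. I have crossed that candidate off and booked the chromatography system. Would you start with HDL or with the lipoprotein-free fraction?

Put oxidized LDL (oxLDL) back among your candidates and find out how much each well received. Your cells see the LDL concentration multiplied by its degree of oxidation. Mice on 4APP keep oxidizing their remaining LDL, and half as much at roughly double the oxidation delivers about the same dose. Your result could therefore occur even if oxLDL explained all the activity.

Draw fresh plasma with EDTA and antioxidants alongside your next serum batch. Run equal volumes in an E06 immunoassay for oxidized phospholipids, with native and oxidized LDL standards. Measure apoB too, but judge depletion per mL, since dividing by apoB only tells you about the average particle. Any decrease must exceed assay noise and the spread among controls. This offset has not been widely tested, so your own measurement matters.

If the level holds, curb oxidation as well by using Nox2-deficient donors, with and without 4APP. Should activity fall, see whether oxLDL restores it while native LDL, checked for background oxidation and matched for apoB, does not. Move to other fractions if activity survives verified depletion.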